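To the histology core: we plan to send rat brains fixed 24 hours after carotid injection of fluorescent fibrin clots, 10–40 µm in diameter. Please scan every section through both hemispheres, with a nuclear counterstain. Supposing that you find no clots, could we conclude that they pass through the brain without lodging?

Sparse sampling would be the usual objection, but scanning every section answers it.

Our concern is that a later absence would be used to deny an earlier presence. Ongoing loss makes that unsafe. In screens for genes that drive stem cells to differentiate, the most affected cells die or fall behind, so a late harvest overlooks them.

Your clots could similarly lodge, block vessels and be removed before fixation. Limited evidence shows that rats can clear clots of this size from vessels and parenchyma within a day, much sooner than mouse work suggests. A blank scan therefore could not support your conclusion.

Please add brains fixed immediately and at 1, 3 and 6 hours, and co-inject a small, counted dose of polystyrene beads in a second colour. Brains with few or no beads should be excluded as failed injections. Early clots followed by beads alone would support lodging and then clearance, though without revealing the route.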